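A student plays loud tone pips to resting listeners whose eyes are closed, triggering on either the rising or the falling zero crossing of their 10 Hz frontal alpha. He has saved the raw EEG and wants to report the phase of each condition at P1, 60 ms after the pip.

**What might ordinary zero-phase filtering show?**

The conditions may look almost in phase at P1, probably because later evoked activity is smeared backward, though genuine resetting remains possible.

**Would that mean the triggers missed?**

No. It can happen with perfect onset phases, and targeting is judged at onset.

**What should he compute instead?**

He should Fourier transform raw data ending at 60 ms, zero negative frequencies, double positive ones, multiply by a causal 7.5–12.5 Hz band-pass's complex response, and invert. The final sample's angles should remain roughly opposite between conditions.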